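Dear student,

To find which pectate lyase best breaks down plant cell walls, people inject the enzymes into leaves and watch for softening. These enzymes prefer very different acidities, so a single buffer can leave a powerful one looking almost dead.

Something similar happens when choosing a fuel for protein synthesis in yeast extract. Creatine phosphate wins in desalted extract, yet fructose bisphosphate can win in crude extract, probably because desalting removes small molecules needed to use it. In both cases, a routine preparation choice helps to pick the winner. Now to your plan.

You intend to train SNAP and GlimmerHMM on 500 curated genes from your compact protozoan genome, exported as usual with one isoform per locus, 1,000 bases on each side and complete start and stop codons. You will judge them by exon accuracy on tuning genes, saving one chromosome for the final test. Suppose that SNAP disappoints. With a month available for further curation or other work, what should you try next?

Notice that both programs would inherit the same export. A candidate tested far from its preferred conditions looks weak whatever its ability. Your flank length is like that buffer or desalting step, and you might blame SNAP, or a shortage of genes, for a loss that the export caused.

The analogy cannot tell you which way to move. As it happens, SNAP can score seven to ten points lower on exons at 1,000 bases than at 250, whereas GlimmerHMM stays level or gains slightly. Nobody knows why, and your genome may differ.

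Flank length can be worth as much as a far larger training set, so tune it for each program before curating anything more. Export those same 500 genes at 250, 500 and 1,000 bases, shifting the exon coordinates and checking that no gene drops out. Retrain both programs on each, and let each keep the length that does best on your tuning genes. Check that the choice survives resampling of the training genes, and only then score your reserved chromosome.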